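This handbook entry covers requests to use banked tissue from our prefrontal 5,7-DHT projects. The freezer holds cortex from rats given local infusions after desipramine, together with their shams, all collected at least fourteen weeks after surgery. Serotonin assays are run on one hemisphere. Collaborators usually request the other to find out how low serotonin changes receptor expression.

1. Expect banked orbitofrontal serotonin to be near sham, because cell bodies largely survive and a three-week deficit of roughly 80% can disappear by about three months. Medial prefrontal tissue recovers partway. Receptor results therefore cannot be assumed to reflect ongoing depletion.
2. Prepare separate lesioned and sham rats for collection during the critical behavioral stage, around week three, to capture the deficit.
3. Verify depletion with about 16 × (SD/difference)² + 1 per group, which gives 80% power at two-sided 0.05. Power receptor measurements separately.
4. Pilot other collection dates, because evidence on timing is scant.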